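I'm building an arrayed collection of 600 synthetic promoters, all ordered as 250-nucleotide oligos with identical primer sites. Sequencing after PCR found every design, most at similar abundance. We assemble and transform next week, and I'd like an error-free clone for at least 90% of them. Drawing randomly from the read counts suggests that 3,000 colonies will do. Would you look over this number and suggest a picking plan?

Hold off on fixing that number until you have sequenced the plated transformants. Assembly, transformation and plating can change abundances more than PCR does, even with matching lengths and ends. Your simulation is a best case and may be roughly 10 to 45 percentage points too high. That range rests on little evidence, and some pools clone evenly, so allow for recovering half until you have measured yours.

1. Estimate independent transformants with a dilution plate, aiming for far more than 3,000. Keep liquid outgrowth short, since dividing cells add colonies but no new clones.

2. Scrape representative plates carrying tens of thousands of colonies in total, and sequence their plasmids with minimal amplification. Save other plates from that transformation for picking. This is the measurement that matters most.

3. Sequence a few dozen individual clones. Estimate u, the fraction of picks that are pure and readable, and q, the fraction of those that are perfect. This pilot is too small to establish coverage.

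4. Downsample the amplicon and scrape reads to equal counts and compare them. Weak correlation, vanished promoters and a higher Gini coefficient, which measures inequality, indicate skew.

5. Using each promoter's frequency p in the scrape, calculate 1 − (1 − u·p·q)^N for a range of pick counts N. Average over all 600, entering zero for undetected promoters.

6. Choose the N that reaches 90%. If the curve flattens below that, reclone independently or resynthesize the missing promoters as a smaller pool. Even tripling your picks will do little for designs that are nearly absent from the plates.

7. Pick in batches and plot distinct perfect promoters against colonies picked. Revise the forecast if you fall behind it, and stop when finding another promoter costs more than remaking it.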